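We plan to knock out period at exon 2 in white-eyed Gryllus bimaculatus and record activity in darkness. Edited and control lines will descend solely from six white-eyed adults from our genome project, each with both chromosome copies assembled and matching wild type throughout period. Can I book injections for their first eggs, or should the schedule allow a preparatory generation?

Eye pigment might seem a concern in a rhythm experiment, but both your groups are white-eyed, so it won't separate them.

The more serious question is whether an established stock is being presumed normal, since its old defects would be mixed up with your edit. This strain can harbour a period deletion that removes exon 2 and imitates a knockout. Carriers pass target sequencing, and homozygotes merely fail to amplify, which is why founders need evidence of two intact copies.

For that deletion to reach your controls, however, a founder must carry it. Your assemblies cover both chromosomes of the very animals you will breed, which a strain reference would not. No preparatory generation or further founder screening is needed. Book injections for the first eggs, and rear uninjected siblings for the control line.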